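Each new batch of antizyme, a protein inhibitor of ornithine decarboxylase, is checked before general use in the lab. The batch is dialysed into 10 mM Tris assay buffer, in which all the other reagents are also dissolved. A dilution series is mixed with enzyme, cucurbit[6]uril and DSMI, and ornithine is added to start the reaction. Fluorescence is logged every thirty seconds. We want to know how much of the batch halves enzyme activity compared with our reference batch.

These traces arise as newly formed putrescine displaces DSMI from cucurbit[6]uril, so faster dimming means more activity.

1. Review what enters the well. Inhibitors supplied in DMSO can spoil this readout, because a few hundredths of a percent already displaces much of the dye. Here everything is in Tris buffer, so run the normal continuous assay with the reporter present throughout.

2. Make up all additions to the same volume with that buffer, because buffer concentration affects the size of the signal change.

3. Include the usual enzyme-free wells, with and without antizyme, and spike them with putrescine at the end. Similar brightness and similar drops show that the preparation leaves the reporter working.

4. Fit the early, straight portion of each trace and subtract the blank slope. Later points can flatten as substrate or bound dye runs low.

5. Express each rate as a fraction of the rate without antizyme. With sound controls, a trace that stays high indicates inhibition.

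6. Interpolate the amount giving half activity. Compare batches at the same enzyme concentration, because antizyme binds tightly and more enzyme requires more of it.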